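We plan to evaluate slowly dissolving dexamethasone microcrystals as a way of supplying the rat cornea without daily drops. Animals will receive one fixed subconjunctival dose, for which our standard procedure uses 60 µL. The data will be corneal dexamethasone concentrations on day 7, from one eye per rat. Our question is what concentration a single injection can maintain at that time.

The first analysis will determine the dosing volume. For sunitinib pamoate microcrystals in albino rats, 100 µL yields about one third of the one-week corneal level obtained with 5 µL. Whether dexamethasone shares this behavior is an open question, so relying on 60 µL alone could understate its potential.

Several rats each will be randomized to 5 µL or 60 µL of fresh suspension, containing equal masses of drug and of excipients. Needle output will be assayed to confirm matching doses. We will estimate the ratio of geometric mean corneal concentrations on day 7, with a 95% confidence interval.

Injection sites will also be swabbed. Substantial recovered drug will be read as leakage and will prompt a smaller injection or better sealing. Negligible recovery will weigh against immediate leakage, but will not be reported as proof of removal by vessels.

A wide, inconclusive interval will call for more animals. A narrow interval around one will keep 60 µL in place, and a clear difference will commit us to the volume with the higher level.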